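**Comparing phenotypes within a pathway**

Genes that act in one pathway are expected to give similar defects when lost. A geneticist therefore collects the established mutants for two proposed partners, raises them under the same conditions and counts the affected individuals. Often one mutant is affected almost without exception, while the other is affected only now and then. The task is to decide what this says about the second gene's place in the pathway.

Test the milder allele before proposing redundancy. Even a long-accepted null may leave enough protein to conceal most of the gene's role. Inspect the lesion and blot the relevant tissue at the relevant stage. If doubt persists, remove the coding region and verify that the protein is gone. Compare penetrance and severity across this null, the original allele, the partner's null and wild type. Pursue redundant genes only if the verified null is still milder. Double mutants made earlier can mislead, because both shared and parallel pathways can supply enhancers of a partial allele.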